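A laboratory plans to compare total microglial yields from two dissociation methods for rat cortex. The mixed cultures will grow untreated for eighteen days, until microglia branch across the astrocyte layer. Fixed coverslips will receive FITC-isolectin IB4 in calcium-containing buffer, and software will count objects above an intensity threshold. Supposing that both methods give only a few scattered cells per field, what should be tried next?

One might first blame a lack of the calcium that this lectin needs, but the buffer supplies it.

The weaker point is that a whole population is being measured through one binding preference. Whatever lacks the preferred feature gives little signal, however abundant it is. In bacterial RNA sequencing, for example, a method that captures only monophosphate ends shows almost nothing at the true position of cuts that leave hydroxyl ends.

Here the branched microglia are liable to be passed over. Both yields would read low, and the method producing more round cells could wrongly be judged the better.

In mixed rat cortical cultures, IB4 can brightly label only the round, activated cells. Lowering the threshold won't recover the rest, since it also admits background, probably from astrocytes. Change the marker instead. Permeabilize with 0.1% Triton X-100, block for two hours in 2% donkey serum, and apply anti-Iba1 overnight at 4°C, starting at 1:800. Detect it with Cy3, count every nucleus in a positive cell body, and keep IB4 for the round subset.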